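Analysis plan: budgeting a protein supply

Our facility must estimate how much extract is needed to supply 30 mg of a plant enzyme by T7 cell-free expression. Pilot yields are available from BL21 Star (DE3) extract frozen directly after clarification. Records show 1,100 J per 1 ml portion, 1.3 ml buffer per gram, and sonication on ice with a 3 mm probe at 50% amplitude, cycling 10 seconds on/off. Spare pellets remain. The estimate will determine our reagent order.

The pilot yield will be remeasured before ordering, because it probably overstates our extract requirement. Its dose of 1,100 J/ml is about double the optimum. BL21 Star can skip run-off, a warm incubation after clarification, when optimally lysed, but skipping it at this dose leaves recoverable activity unused.

We will sonicate spare cells at 540 and 1,100 J/ml, add DTT to 3 mM, and clarify for 10 minutes at 12,000 × g and 4°C. Half of each supernatant will be frozen at once. The remainder will be incubated for 60 minutes at 37°C, respun, and frozen. Soluble enzyme will be measured in triplicate 20-hour reactions at 30°C.

We expect run-off to help at 1,100 J/ml, although untreated 540 J/ml extract will probably perform best. No fixed correction will be applied to the pilot, since the size of the recovery is poorly established.

After an independent preparation confirms the best combination, we will divide 30 mg by its yield in mg/ml and multiply by the reaction's extract fraction to obtain the milliliters of extract required.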